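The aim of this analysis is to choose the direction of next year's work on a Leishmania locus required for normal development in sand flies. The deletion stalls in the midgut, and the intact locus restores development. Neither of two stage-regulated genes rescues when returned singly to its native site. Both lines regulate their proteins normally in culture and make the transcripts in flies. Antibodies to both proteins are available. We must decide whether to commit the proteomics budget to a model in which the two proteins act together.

The decision will wait until we have measured each protein in parasites taken from flies. The proposed model assumes that each protein was present and failed alone. Our data do not establish this, because regulation is largely post-transcriptional, and even a native-site construct can express protein in culture but only transcript in the gut. Evidence for such loss is qualitative and limited to one locus, so we will check our own lines.

1. We will infect flies in parallel with wild type, the deletion, each single-gene line and the whole-locus line. The whole locus will retain its original order and spacing, since a reassembled version may not rescue.
2. We will dissect the relevant gut region when wild type expresses the proteins. If expression starts before development diverges, we will also sample then.
3. We will perform immunofluorescence on gut-derived and cultured cells with identical settings. Sugar medium and gut homogenate will not replace infections, because they can miss the loss.
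4. Gut-derived deletion cells will define background. We will assign stages by morphology without viewing the antibody channel, then compare intensity and the fraction of positive cells within each stage. Pooling stages would confuse stalled development with poor expression.
5. A line will pass only if its protein appears at the expected stage and location, at levels comparable to the whole-locus line, ideally matched for copy number. Transcript cannot earn a pass.

If both lines pass, each gene is insufficient alone in this background, and proteomics will proceed as a test of the model. If protein is missing from a stage that expresses it in controls, we will suspect the construct. If a line never reaches that stage, missing protein could be either the cause or the result of arrest.

Whenever protein is absent or unmeasured, we will report that the construct did not rescue and that sufficiency is unresolved. Funds will then go first to a redesigned construct, bearing in mind that unregulated episomal expression can give misleading phenotypes.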